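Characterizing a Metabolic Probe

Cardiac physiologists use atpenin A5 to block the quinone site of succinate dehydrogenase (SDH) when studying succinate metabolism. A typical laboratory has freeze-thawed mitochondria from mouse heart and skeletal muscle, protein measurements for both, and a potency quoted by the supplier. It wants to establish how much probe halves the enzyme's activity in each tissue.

Standard dye assays supply extra quinone, which competes with such probes and understates their potency. Succinate:cytochrome c reductase needs only the quinone already in the membrane. Bring both preparations to the same uninhibited SDH activity, since IC50 varies with the activity present. Titrate the probe with 10 mM succinate, cyanide and rotenone, adding no quinone, and measure malonate-sensitive cytochrome c reduction at 550 nm.

Then replace succinate with 20 mM glycerol-3-phosphate. Electrons now avoid SDH but cross the same quinone pool and complex III, so a far higher IC50 identifies SDH as the target.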